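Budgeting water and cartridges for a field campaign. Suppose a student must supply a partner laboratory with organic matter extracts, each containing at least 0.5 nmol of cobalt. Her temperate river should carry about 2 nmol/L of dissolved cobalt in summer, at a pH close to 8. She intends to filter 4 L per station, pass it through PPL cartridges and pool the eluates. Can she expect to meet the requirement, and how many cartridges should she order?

Acidify the filtered water to pH 2 before loading it. In temperate river water this recovers about four times as much cobalt as loading at natural pH, along with twice the copper and nickel and tens of times the chromium. Improved retention of protonated ligands probably supplies part of the gain.

The budget follows from a simple relation:

amount collected = dissolved concentration × volume × fraction recovered.

Four litres hold 8 nmol of cobalt, which looks ample. Yet even at pH 2, only about a tenth or less is recovered, giving around 0.8 nmol at best. Untreated water would give about a quarter of that, or 0.2 nmol. Without acid she should expect to miss the requirement, whereas with it the target is within reach.

The procedure is to filter at 0.7 µm, adjust the pH with trace-metal-grade HCl, and apply 500 mL to each 200 mg PPL cartridge. Each is eluted with about 1 mL of methanol. Four litres thus take eight cartridges.

These estimates apply to summer water with about 400 µmol/L of dissolved organic carbon, so she should first extract one representative water in replicate at both pH values. She subtracts a separate blank for each pH and compares yields for every element of interest. Her measured cobalt recovery then fixes the minimum volume, which is 0.5 nmol divided by the product of concentration and recovery.

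The partner laboratory should be told that it is receiving cobalt extractable by PPL at pH 2, which need not represent native complexes. If organic binding matters to them, she also extracts acidified organic-free water and acidified river water, each spiked and unspiked with inorganic cobalt. Spike retained from the organic-free water shows that the sorbent captures inorganic metal. Spike retained only from river water suggests that binding can arise after acidification. A request for acid-labile complexes would call for natural pH and much more water.

For the present request, she should load at pH 2 and order eight cartridges per station, plus extras for blanks, the pilot and any added volume.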